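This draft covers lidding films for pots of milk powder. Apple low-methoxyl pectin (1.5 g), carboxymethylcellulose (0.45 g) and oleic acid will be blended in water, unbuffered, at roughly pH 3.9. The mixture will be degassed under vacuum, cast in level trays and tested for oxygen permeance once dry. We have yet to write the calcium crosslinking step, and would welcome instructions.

Trapped bubbles are the familiar threat to a cast barrier, but your degassing deals with them.

Give more thought to the missing step, where an additive meets binding sites whose charge depends on acidity. Without a buffer, the additive can set that acidity itself. Two sources of the same ion may therefore build different networks.

If you default to calcium chloride, expect a pH near 3.5, at which pectin is only half ionized. You could end up with a leakier lid and take it for the best that this blend can do. Equimolar calcium propionate or acetate gives pH 4.4–4.8 and can cut oxygen permeance, probably because roughly nine carboxyls in ten, or more, are then able to bind. The evidence across labs is uneven, so build in a comparison.

1. Weigh 177 mg anhydrous propionate or 167 mg acetate monohydrate, each supplying 0.95 mmol calcium.
2. Dissolve it in 12.5 mL water, add slowly at 75 °C, and stir for 30 minutes.
3. Confirm pH 4.4–5.0 after cooling.
4. Test replicates against films made with 105 mg anhydrous chloride, at the intended humidity and corrected for thickness.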